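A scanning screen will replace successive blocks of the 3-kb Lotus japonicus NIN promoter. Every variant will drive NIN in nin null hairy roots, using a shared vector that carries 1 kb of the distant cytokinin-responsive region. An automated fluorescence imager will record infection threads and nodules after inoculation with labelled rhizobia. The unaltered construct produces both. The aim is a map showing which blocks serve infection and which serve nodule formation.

Each score arises from the enhancer and promoter together driving enough NIN, in the right cells, for a process to occur. As a simple model, let the intact construct supply activity A, let a replacement leave a fraction f, and let the process require T. Rescue fails when fA < T.

A block therefore looks essential whenever f < T/A. If A barely exceeds T, even a minor contributor qualifies. Since trimming the enhancer can lower A, the shared vector could distort the whole map, however accurate the imager is.

It follows that you should choose the enhancer first. Clone about 5 kb, comprising the 472-bp core with roughly 2.4 kb upstream and 2.2 kb downstream. Compare both lengths with wild type, scoring the fractions of transgenic root systems with threads, any nodules and infected nodules. Build the scan on the fragment closest to wild type for all three, which you should expect to be the longer one.

The model is only illustrative, since how the flanks help is unresolved. Check essential blocks at the native locus.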